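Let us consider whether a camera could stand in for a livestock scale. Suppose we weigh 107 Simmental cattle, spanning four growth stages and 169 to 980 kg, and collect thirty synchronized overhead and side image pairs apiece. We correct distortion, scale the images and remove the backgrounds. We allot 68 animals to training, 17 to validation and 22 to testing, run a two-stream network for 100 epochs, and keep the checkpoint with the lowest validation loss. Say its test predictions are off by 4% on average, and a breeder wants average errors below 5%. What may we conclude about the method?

The 3,210 image pairs represent only 107 animals, so the first question is how much independent evidence the test contains. Allocation by animal prevents the network from being rewarded for recognising individuals, and choosing the checkpoint on validation data leaves the test untouched. The effective test size is nevertheless 22. If absolute percentage errors have a standard deviation of roughly two to three points between animals, the standard error is about 0.4 to 0.6 points. The 95% interval then extends roughly 0.9 to 1.3 points either side of 4%, comparable to the one-point margin.

A second possibility is that the network merely recognises growth stage. The weights span almost sixfold, so four stages would each cover about a 1.5-fold range if spread evenly. Guessing each stage's mean would then give errors of roughly 10%. Unless weights cluster very tightly within stages, 4% implies that individual size is being measured.

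Gut fill can also shift weight by a few percent with little visible change. That limits attainable accuracy, but it is already included in the observed error against the scale.

The reasonable conclusion is that the method met the breeder's target on unseen animals, and probably achieves an average error below 5% for similar Simmentals photographed in the same setup. The 4% is a fair estimate, equivalent to about 20 kg on a 500 kg animal, although 22 animals cannot firmly exclude a true average slightly above 5%.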